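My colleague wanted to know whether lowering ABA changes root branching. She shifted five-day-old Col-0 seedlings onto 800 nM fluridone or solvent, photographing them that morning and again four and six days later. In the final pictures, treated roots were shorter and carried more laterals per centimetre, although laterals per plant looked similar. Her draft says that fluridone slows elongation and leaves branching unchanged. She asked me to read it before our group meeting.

A root moved onto fluridone contains two regions that respond in opposite ways: the part already formed gains laterals, and the part formed later makes far fewer. Similar totals therefore cannot show that branching is unchanged, or that the higher density comes only from shortness. Restricting the count to new growth would also miss the gain.

I advised her to measure each root in the first photograph and lay off that distance from the root–shoot junction in the later ones. She should count emerged laterals on either side of this point on day four, record both lengths, and compare each region with its solvent equivalent. A higher count in the upper region would be a real increase, since no division is involved.

Day six should be scored the same way but reported separately, because it combines an early auxin rise, the likely trigger, with later carotenoid deficiency. Next time she should mark the tips and image daily to confirm the timing. Any claim about ABA also needs add-back and mutant tests.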